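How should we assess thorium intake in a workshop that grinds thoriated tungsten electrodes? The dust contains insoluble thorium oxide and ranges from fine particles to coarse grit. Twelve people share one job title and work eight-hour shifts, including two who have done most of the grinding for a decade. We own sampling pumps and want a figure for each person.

Your pumps will tell you about air, and getting from air to a person takes assumptions that the samples themselves cannot test. Here, an unsuitable head could miss coarse dust, and a workshop average would dilute the two grinders' exposure, making them look safer than they are.

In mineral sands workers, bioassay can suggest three to four times the air-based intake, probably partly through similar errors. For electrodes, a gap is only a suspicion, so test it.

Sample everyone's air with heads validated for the measured particle size, treat the grinders separately, and verify breathing rates. If their predicted excretion exceeds detection limits and dietary background, check both with repeated 24-hour urine ICP-MS against unexposed controls. Convert the excess to intake using ICRP Type S models, and compare it with their air estimates over the same decade.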